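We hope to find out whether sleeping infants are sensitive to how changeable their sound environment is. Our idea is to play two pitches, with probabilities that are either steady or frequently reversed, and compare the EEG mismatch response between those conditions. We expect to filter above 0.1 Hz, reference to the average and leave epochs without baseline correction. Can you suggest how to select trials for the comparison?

Most people require five identical tones before a deviant, but in healthy young men, with your preprocessing, that sometimes misses the stable–volatile difference despite a clear overall response. What detects it there is requiring at least two identical tones before either trial type, and keeping one standard per deviant at each preceding run length. That advantage comes from a single adult paradigm, so for infants treat it as something to check. Run both selections on identically preprocessed data, and report how the condition difference and its confidence interval compare between them.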